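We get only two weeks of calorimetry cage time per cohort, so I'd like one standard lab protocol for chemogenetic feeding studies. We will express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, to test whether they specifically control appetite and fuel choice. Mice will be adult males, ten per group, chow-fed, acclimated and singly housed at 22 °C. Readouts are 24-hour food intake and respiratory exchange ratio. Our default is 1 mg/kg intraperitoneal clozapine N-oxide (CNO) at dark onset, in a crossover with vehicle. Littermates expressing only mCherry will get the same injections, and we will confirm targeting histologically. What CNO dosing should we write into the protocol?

If these neurons specifically control appetite and fuel choice, CNO should change intake and respiratory exchange ratio in otherwise normal hM3Dq mice, most plausibly lowering both. The plan must distinguish that outcome from other causes of the same traces.

Off-target effects of CNO, including conversion to clozapine, are covered by the mCherry littermates. The vehicle crossover covers injection stress, and histology covers misplaced expression.

None of these controls addresses excessive activation of the correct neurons. The solitary tract nucleus also drives nausea and regulates cardiovascular function and body temperature. With a strongly expressed receptor, 1 mg/kg may push these cells well beyond their activity after a meal, and a singly housed mouse at 22 °C cools quickly if heat production falls. A nauseated, cold or inactive mouse would eat less and burn more fat, while every planned control remained clean. Whether this happens here is unknown, but the two readouts could not reveal it. Fixing the dose now would therefore risk the central claim of specificity. Since the effective dose depends on expression and on the circuit, the lab would do better to standardize how it is chosen, which needs no calorimeter time.

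Even a well-tolerated dose leaves a second ambiguity. Eating less chow itself lowers the exchange ratio as the mouse turns to stored fat. A fall would support separate control of fuel choice only if it exceeded that caused by the same reduction in food. Three days of acclimation and three 24-hour sessions separated by two-day washouts take ten days, so that comparison fits the allocation.

The protocol should therefore specify a titrated dose, with two additions to the plan. First, before calorimetry, test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg at dark onset in home cages, and select the lowest dose that reproducibly changes intake over the first few hours without immobility, sickness behavior or marked cooling. If no dose separates these effects, specific appetite control should not be claimed. Second, run the planned crossover at the selected dose and add a vehicle session in which each mouse is pair-fed to the amount and timing of its own intake under CNO.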